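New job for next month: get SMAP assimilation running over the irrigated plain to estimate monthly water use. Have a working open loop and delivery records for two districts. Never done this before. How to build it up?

I'd use a particle batch smoother: run an ensemble with different irrigation amounts and weight the members by their fit to SMAP. That estimates water use directly, whereas ordinary filter increments mix irrigation with every other error.

Start with one district and the enhanced 9 km product, screened by its quality flags. Its true footprint is about 33 km, so account for irrigated fraction. Correct bias using unirrigated seasons or nearby dryland, because CDF matching to an unirrigated open loop can erase your signal.

Try 100 to 200 members, windows of two to four weeks, irrigation spanning 0 to 10 mm/day, perturbed rainfall and an observation error near 0.04. If a few members take all the weight, shorten the window (keeping at least 10 days) or add members.

Apply water in realistic pulses at local watering hours, and sample the model's top 5 cm at overpass, about 6 am. A constant trickle can leave modeled soil drier on average, inflating totals by as much as half despite excellent correlation. This may not hold everywhere, so compare equal water applied both ways. If timing is unknown, report the spread across plausible schedules.

First recover known irrigation totals from synthetic observations, including a trial with the wrong schedule. Then tune on one district and test on the untouched second, adjusting deliveries for canal losses and groundwater pumping. Check that a dryland pixel returns nearly zero before scaling up.

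If the districts are much smaller than the footprint, or mostly drip or paddy, Landsat thermal evapotranspiration is the better route.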